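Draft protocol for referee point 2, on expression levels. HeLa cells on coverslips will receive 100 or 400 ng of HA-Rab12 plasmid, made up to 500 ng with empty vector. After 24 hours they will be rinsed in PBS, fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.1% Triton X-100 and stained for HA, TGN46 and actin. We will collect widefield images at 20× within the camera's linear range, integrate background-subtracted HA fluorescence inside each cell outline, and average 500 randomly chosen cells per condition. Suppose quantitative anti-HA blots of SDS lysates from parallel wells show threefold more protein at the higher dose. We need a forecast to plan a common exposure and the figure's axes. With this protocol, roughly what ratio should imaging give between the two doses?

An SDS lysate reports essentially all the HA-Rab12, whereas imaging reports what survives processing and binds antibody, so the ratios will differ only if the detected fraction changes with dose. Rab staining normally concerns a membrane-anchored protein, and overexpression can outrun prenylation, leaving more of it soluble at 400 ng. That would compress the ratio if cells were extracted before fixation. Here, however, 15 minutes of paraformaldehyde precedes the Triton and should retain most of both pools. Integrating over the whole cell then counts the protein whether it lies near TGN46 or throughout the cytoplasm.

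Redistribution could also mislead in a thin confocal section, but widefield imaging at 20× collects light through essentially the full depth of a flat HeLa cell. Camera saturation is excluded by the protocol. Antibody limitation or epitope crowding in the brightest cells remains possible, although nothing stated points to either, and a soluble excess would be relatively accessible.

Sampling matters because transient transfection is uneven, and more plasmid may raise both the fraction of expressing cells and the amount in each. Averaging only visibly positive cells could therefore understate the blot ratio. These cells are chosen randomly, with actin available to outline them regardless of HA signal, so their arithmetic mean represents the same mixed population as the lysate. Equal total DNA keeps transfection conditions comparable, and background subtraction removes most of the offset that would pull the ratio toward one. Assuming a cell-to-cell coefficient of variation of 150%, 500 cells per condition give a sampling error of about 10% on the ratio.

Imaging should therefore give about threefold, with roughly 2.5 to 3.6 being unremarkable scatter, and confidence in approximate agreement is fairly high. Plan linear axes around that difference, and set the common exposure on the brightest cells at 400 ng.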